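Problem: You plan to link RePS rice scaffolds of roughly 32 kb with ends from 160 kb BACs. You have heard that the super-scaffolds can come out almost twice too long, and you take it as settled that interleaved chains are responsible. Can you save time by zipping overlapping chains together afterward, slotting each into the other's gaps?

A BAC pair at this scale connects scaffolds about five places apart and does not order those in between. Near doubling can indeed follow, even with dense ends. Interleaving is only the probable explanation, however, and the scaffolder's treatment of long gaps may contribute. Zipping could leave inflation behind or produce a plausible length with the wrong local order.

Fix: Supply the missing neighbor links. Align the plasmid scaffolds to a close, collinear rice assembly, even a fragmented one. Join those that unique anchors place consecutively, with at least two pieces of evidence each. Transfer order, orientation and rough gap sizes, never bases, and exclude those gaps from genome size estimates. Then add BAC pairs and anchor to the map. Check marker order, and compare the gapped span with an independent genome size. If you have inflation and no suitable relative, try 40 kb fosmid pairs first.

Keep a BAC-only build if its span is normal, most sequence is placed and local order is consistent. Otherwise, skip the zipping and rebuild with bridges.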